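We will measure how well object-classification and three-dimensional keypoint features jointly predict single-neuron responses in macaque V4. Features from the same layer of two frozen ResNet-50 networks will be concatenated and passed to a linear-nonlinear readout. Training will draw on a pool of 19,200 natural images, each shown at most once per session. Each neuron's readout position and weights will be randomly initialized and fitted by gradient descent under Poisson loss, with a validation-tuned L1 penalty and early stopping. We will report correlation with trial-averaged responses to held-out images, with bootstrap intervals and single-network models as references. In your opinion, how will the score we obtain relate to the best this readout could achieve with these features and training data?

I start by asking whether gradient descent can be trusted to find the best fit. With position fixed and a standard exponential or softplus output, Poisson regression with an L1 penalty is convex. Learning position removes that guarantee. The position gradient depends on nearby feature values and on weights that are initially random, so a neuron can settle at a mediocre location, adapt its weights to it, and stop improving.

How serious is that here? V4 fields are large, intermediate feature maps are coarse, and neighboring locations are correlated, so many neurons should find the right region. But correlations across natural images also let a wrong location predict tolerably, and early stopping can end the fit while position is still drifting. As a rough illustration, if one neuron in five loses 0.1 in correlation, the mean loses 0.02. That is small against the total score but could rival the benefit of adding a second network.

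Concatenation may add to the shortfall, because there are twice as many weights, many are correlated, and the two networks may have different activation scales under one penalty. The joint model contains each single model as a special case, yet nothing ensures that training finds a solution as good. Bootstrapping the test scores won't reveal this, since it holds the fitted parameters fixed. Noisy single presentations worry me less, because they also limit the best fit obtainable from these data.

I expect the score to fall modestly below the achievable best, perhaps by one to a few hundredths, so I would report it as a lower bound apart from test sampling noise. To measure the gap, I would standardize the channels and refit from several starts, including measured receptive-field centers and the fitted single-network solutions, selecting per neuron on validation data. I would give the references equal effort before interpreting a small or absent joint gain.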